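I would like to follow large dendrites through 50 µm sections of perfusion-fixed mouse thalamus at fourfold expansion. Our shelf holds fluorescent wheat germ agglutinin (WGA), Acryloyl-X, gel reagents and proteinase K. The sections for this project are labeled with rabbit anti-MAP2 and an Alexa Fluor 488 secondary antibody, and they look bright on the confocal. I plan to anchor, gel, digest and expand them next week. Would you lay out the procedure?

Your plan is suitable. Ordinary anchoring becomes a concern when WGA carries the signal, because Acryloyl-X (AcX) reacts with amines and that lectin has few lysines. Such samples call for biotinylated WGA, acrylamide-modified streptavidin before gelation, and a biotin-coupled dye afterward. Your sections carry their dye on antibodies, which generally anchor adequately with AcX alone, so proceed as usual.

1. Wash away unbound secondary antibody. Image a region with recognizable landmarks, record the settings, and confirm that staining reaches the middle of the section.
2. Incubate in 0.1 mg/mL AcX in PBS overnight at room temperature, protected from light. Wash in PBS.
3. Soak the section in your standard gelling solution, including inhibitor, for about 30 minutes at 4 °C so that monomer penetrates before it sets.
4. Lay the section flat in a chamber and polymerize for about two hours at 37 °C.
5. Trim the gel and digest overnight at room temperature with proteinase K at 8 units/mL in digestion buffer.
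6. Wash in several changes of deionized water until the gel stops growing, then mount it so that it cannot drift.
7. Find the original region and divide the new landmark distances by the old ones to obtain the linear expansion factor, E.
8. Set the exposure on the expanded gel, collect your stacks and trace. Divide measured lengths by E to return to tissue units.

Expect a much dimmer image. Volume-averaged intensity scales as R/E³, where R is the retained fraction. Antibodies typically keep about half their signal, so fourfold expansion leaves roughly 1/128 of the original intensity.

Labs report mixed retention results, including for WGA, so check your own label on one section first. Compare integrated, background-subtracted signal from the same anatomical volume before and after expansion at matched settings. If the dendrites are clear, process the rest.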